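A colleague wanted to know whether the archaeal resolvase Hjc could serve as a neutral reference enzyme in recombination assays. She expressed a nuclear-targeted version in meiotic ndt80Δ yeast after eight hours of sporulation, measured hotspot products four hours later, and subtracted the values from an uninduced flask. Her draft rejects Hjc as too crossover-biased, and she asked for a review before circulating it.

Repeat the experiment with new double-strand breaks shut off after junctions accumulate. Arrested cells keep making breaks, and Hjc probably cuts young intermediates otherwise destined to become noncrossovers, so subtraction can undercount its noncrossovers. In a Rec104 anchor-away strain, add 1 µg/mL rapamycin once 80–85% of cells are fully synapsed. Induce about an hour later, having verified that products plateau with rapamycin alone. Divide the crossover gain after induction by the noncrossover gain in that same flask. A value near one would remove her reason for rejecting Hjc.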